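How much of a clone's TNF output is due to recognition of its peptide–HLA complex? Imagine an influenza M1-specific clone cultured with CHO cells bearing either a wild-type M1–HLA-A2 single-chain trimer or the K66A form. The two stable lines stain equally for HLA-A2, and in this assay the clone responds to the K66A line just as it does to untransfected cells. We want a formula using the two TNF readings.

Write each reading as background, B, plus a recognition term. Wild type gives W = B + S, and the mutant gives M = B + R. Thus W − M = S − R, which equals S only when R is zero.

For some receptors K66A leaves R above zero, which is why a new control is best begun by testing V152E. Here, however, K66A already matches untransfected cells with this clone, in this assay, at equal expression. R is therefore effectively zero. Keep K66A and report S = W − M.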